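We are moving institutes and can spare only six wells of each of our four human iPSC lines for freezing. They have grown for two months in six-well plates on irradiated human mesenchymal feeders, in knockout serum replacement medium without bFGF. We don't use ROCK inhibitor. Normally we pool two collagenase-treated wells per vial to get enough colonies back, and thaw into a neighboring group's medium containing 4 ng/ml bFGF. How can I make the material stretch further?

Your best prospects are to dissociate the colonies fully before freezing and to stop borrowing that medium. Clump freezing spends many cells on each potential colony, and on your feeders the clumps recover poorly anyway. A single-cell suspension can return more colonies from the same well, even with no ROCK inhibitor. However, added bFGF suppresses that recovery, so use your own medium from thawing onward.

There is little evidence on how much you will gain, so spend two wells per line on a check while the live cultures still exist.

1. Take two similar wells. Two months without bFGF should have given them the several passages of adaptation they need. Harvest one with collagenase.
2. Wash the second with PBS, cover it with 1 ml of Accutase, and leave it at 37°C until the colonies break up easily. Try around nine minutes, though that timing has not been tuned for freezing.
3. Gently pipette to single cells, dilute in about 4 ml of medium, and pass through a strainer. Count, then spin at about 200 × g for five minutes.
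4. Freeze each well in its own vial using your normal DMSO routine.
5. Thaw onto fresh mesenchymal feeders without bFGF, giving three wells a quarter of the vial each.
6. About twelve days later, count colonies that are both alkaline phosphatase-positive and undifferentiated in appearance. Divide the mean by 0.25 for colonies per harvested well. When consulting old records, remember that those vials held two wells.
7. Grow the remaining quarter for pluripotency markers and a karyotype, because single-cell handling can give abnormal clones an advantage.

Freeze the other four wells by whichever route does better and passes those checks. Arrange to have the same kind of feeders at the new institute, since this advice may not hold on mouse feeders or in feeder-free culture.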